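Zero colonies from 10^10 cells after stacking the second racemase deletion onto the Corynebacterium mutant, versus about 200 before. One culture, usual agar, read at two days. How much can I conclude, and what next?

It's promising, but so far it shows only that fast-growing escapees on your usual agar were below about 3 × 10^-10 in that culture (95% confidence). That is roughly 70-fold below the earlier 2 × 10^-8, assuming equal numbers plated, though those 200 could have been a jackpot from one early mutation.

Two days is short for Corynebacterium suppressors, so keep the plates bagged and read them for two weeks. Then test both strains side by side, using at least three independent cultures, washed cells and viable counts on supplemented agar. Spike one plate with about 50 earlier escapees to confirm recovery from a dense lawn.

Include the real process medium and an osmotically protective one (10% sucrose, 5 mM magnesium sulfate), since wall-defective survivors can die on ordinary agar. The improvement could shrink or vanish there, though that is uncertain for Corynebacterium, so base your claim on the highest frequency. Restreak anything that appears late on the medium that yielded it, then sequence it.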